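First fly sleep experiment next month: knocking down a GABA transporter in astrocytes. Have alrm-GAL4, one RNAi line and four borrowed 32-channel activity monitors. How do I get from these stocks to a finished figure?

Compare the knockdown with both parental controls in three independent runs, allowing about two months with staggered crosses.

1. Expand the stocks now and test the monitors, including the power interface and acquisition software. Order a second, non-overlapping RNAi line and find an incubator nobody else will open.

2. About 16 days before loading, cross alrm-GAL4 to the RNAi line, and each parent to the RNAi line's background strain. Use ten virgins and five males per vial at 25°C, on a 12:12 light cycle.

3. Collect male offspring without balancers and age them three to five days. Males are easier initially because they produce no larvae to trip the beams.

4. Load flies singly into 65 mm tubes with 5% sucrose and 2% agar, sealing the food end and plugging the other with cotton. Use 32 to 40 per genotype, spread across all four monitors so that monitor effects can't mimic a phenotype.

5. Record in one-minute bins at 25°C and about 60% humidity. Discard the loading day and the next, then analyse three to five full days.

6. Process the files in ShinyR-DAM or Rethomics, defining sleep as at least five minutes of inactivity and excluding flies that died. Extract day and night sleep, bout length, bout number and counts per waking minute. The knockdown should differ from both controls in the same direction, using ANOVA with run as a factor, or a rank test for bout length.

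7. Plot the 24-hour sleep profile in 30-minute bins, followed by dot plots of those measures with one point per fly.

I'd expect more sleep, since less uptake leaves more extracellular GABA. However, Gat loss can also impair movement, so check waking activity and climbing before calling it sleep. If the flies are sick or scarce, add tub-GAL80ts, rear at 18°C and induce adults at 29°C alongside controls. If nothing changes, check knockdown by head qPCR before trusting the negative.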